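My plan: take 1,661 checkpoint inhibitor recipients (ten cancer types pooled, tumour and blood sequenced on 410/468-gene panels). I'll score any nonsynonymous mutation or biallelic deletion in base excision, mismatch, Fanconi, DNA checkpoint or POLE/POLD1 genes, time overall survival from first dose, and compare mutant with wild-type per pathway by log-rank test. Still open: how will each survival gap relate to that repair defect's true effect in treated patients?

I'm picturing how a tumour cell comes to be labelled mutant. Suppose it is a melanoma cell whose ancestors accumulated years of ultraviolet damage. Among its many mutations, one harmless missense change lands in ATM, POLE or a Fanconi gene. It keeps repairing DNA normally, and even a damaging hit might leave a working second allele. When I sequence it, I call it defective although it has never been in that state.

Then the first dose arrives. T cells respond to the peptides that this cell displays, and its heavy mutation load makes recognition more likely. Its patient may live longer, and I credit a repair defect. High burden has produced both my label and the benefit. Is that large enough to matter? A tumour with ten times the burden has roughly ten times the opportunity for a passenger hit, so my mutant groups will be strongly enriched for such tumours. Pooling compounds this, because melanoma and other heavily mutated cancers have different survival from, say, glioma. The log-rank test separates none of these influences.

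A cell that has truly lost mismatch repair or polymerase proofreading has a different history. It gains mutations at every division, so its burden really is a consequence of the defect. But my scoring mixes it with passenger carriers, diluting its effect.

I therefore expect the gaps generally to overstate benefit, with mutant groups appearing to live longer even for pathways that do nothing, while a strong effect confined to a few truly deficient tumours could be understated. I would use a Cox model accounting for tumour type, drug class and burden, and restrict scoring to damaging, preferably biallelic events or proofreading hotspots. I would report results with and without burden adjustment, since it also removes real benefit that operates through extra mutations.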